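Rare mistakes, given enough opportunities, can rival the real events being counted. That links two things I've been reading.

In pika surveys, a call from outside a plot or a stale hay pile sometimes gets recorded as current occupation. Each sign misleads at its own rate, and pooling them as proof tends to exaggerate how many plots are inhabited.

In malaria genetics, some dispensable genes resist disruption for technical reasons. Repeating the attempt repeats the problem, so in a family with few essential genes, these stubborn failures can outnumber the genes that the parasite needs.

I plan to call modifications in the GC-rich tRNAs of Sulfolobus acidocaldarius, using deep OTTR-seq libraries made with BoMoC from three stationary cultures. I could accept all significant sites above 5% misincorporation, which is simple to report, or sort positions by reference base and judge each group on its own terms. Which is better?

Unmodified positions are my vacant plots, and the four bases my types of sign. Noisy sites, like bad constructs, will recur in all three cultures and pad the list. Here the known offenders are G and C, whose background often tops 5% and survives even base-specific testing.

So I'll sort by base, and change the rate cutoff as well as the test. I'll require an adjusted p below 0.05 against each base's 75th percentile, with rates above 10% for G/C and 5% for A/U. Significant sites falling short will stay as moderate-confidence candidates.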